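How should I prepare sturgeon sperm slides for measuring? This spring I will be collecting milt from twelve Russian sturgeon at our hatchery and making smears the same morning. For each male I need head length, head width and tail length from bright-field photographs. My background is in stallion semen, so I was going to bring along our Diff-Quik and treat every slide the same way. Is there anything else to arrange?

**Best answer:** Order Spermac. Standard Diff-Quik swells the heads of fresh Russian sturgeon sperm and doesn't show the tails clearly. Treating the slides alike just gives you oversized heads on all of them. Five-second dips avoid visible swelling but leave tails barely visible, while a minute per solution swells heads markedly. Two minutes of eosin on unfixed cells swells them too.

Give each smear 5 minutes in the Spermac fixative and air-dry it for 15 minutes at 37 °C. Stain for 1 minute each in A, B and C, washing in tap water after each, then air-dry. Both heads and tails should be clear enough to measure. Copy all of this, since the fixing, drying and washing differ from your routine as well as the dyes.

Fixation may shrink cells slightly, so split your first sample among Diff-Quik, Spermac and an unstained, unactivated phase-contrast mount. Measure about 30 cells from each on coded images, using the unstained cells as your reference. Plan on Spermac for all twelve males.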